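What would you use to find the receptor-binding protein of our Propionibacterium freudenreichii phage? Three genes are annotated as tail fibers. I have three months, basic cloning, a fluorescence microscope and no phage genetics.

I'd fuse each candidate to GFP, express it in E. coli and see which one coats your host cells. It needs no phage genetics and fits comfortably into three months.

Spend the first few days on HHpred and AlphaFold, modeling the candidates as trimers. Look for a C-terminal carbohydrate-binding domain or a region that varies among related phages. Check the other genes between the tape measure and lysis genes too, since tail fiber labels are unreliable.

- In weeks 1 to 4, clone all three with His-tagged GFP at the N terminus, because the C terminus usually binds the receptor. For long proteins, also clone the distal domains, using the models to choose boundaries.
- In weeks 5 to 7, express in BL21(DE3) with 0.1 to 0.5 mM IPTG overnight at 16 to 18 °C, then purify on nickel resin. Rosetta cells or codon optimization can help with these GC-rich genes.
- In weeks 8 and 9, mix 100 µL of washed, exponential-phase cells at an OD600 of about 1 with 0.1 to 2 µM protein. Incubate for 20 to 30 minutes, wash twice in phage buffer and image. Include unstained cells, GFP alone and a strain the phage cannot adsorb to.
- Use the remaining weeks to confirm the hit. Preincubate cells with increasing amounts of protein, add phage at a multiplicity of about 0.01, pellet and titer the supernatant. A receptor-binding protein should leave more phage unadsorbed.

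Start selecting resistant host mutants now, because Propionibacterium grows slowly. Losing both phage adsorption and GFP binding in the same mutant is strong evidence. Keep a few millimolar calcium in the assays and use Tris buffer, since phosphate precipitates it.

If the fusions are insoluble, try shorter fragments or coexpress any adjacent chaperone. If none binds, test the distal tail and baseplate proteins next. Sequencing spontaneous host-range mutants of the phage is a good alternative if you have a strain it barely infects.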